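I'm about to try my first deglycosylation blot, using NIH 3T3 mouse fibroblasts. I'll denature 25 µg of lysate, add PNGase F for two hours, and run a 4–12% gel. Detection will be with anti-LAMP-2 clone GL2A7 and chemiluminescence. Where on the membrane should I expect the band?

Your prediction assumes that a tool which finds one version of something will find another, but variants can lack whatever it keys on. Genome software tuned to dispersed repeats and short motifs can pass over huge tandem arrays, leaving them uncounted. Your antibody could similarly pass over the digested protein, making a successful reaction look like degradation.

Be prepared for no band. LAMP-2 should drop from 100–110 to roughly 40–50 kDa, but PNGase F can abolish the GL2A7 signal, probably by disturbing its epitope. Reports conflict, so check with a no-enzyme mock and a LAMP-1 blot using C54H11. If only digested LAMP-2 disappears while LAMP-1 shifts, suspect recognition. To see the core, try an isoform-appropriate cytoplasmic-tail antibody and validate it on that digest.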